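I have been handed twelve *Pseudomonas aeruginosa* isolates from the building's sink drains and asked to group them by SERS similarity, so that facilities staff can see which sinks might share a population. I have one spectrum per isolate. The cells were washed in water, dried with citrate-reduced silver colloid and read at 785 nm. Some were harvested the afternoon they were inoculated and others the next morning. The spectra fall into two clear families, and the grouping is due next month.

Most people would normalise and cluster straight away, treating the spectra of washed cells as purine fingerprints. I can't assume that. Washing removes medium, but drying kills most cells and apparently releases what they held at harvest. Pyocyanin can therefore dominate in late exponential phase, yet be insignificant earlier and also later, when the broth is blue-green. My two families could simply be two harvest times, so I need matched samples first.

1. I will start every culture at optical density 0.15 and sample at roughly 3, 6 and 24 hours. This matters most, and each isolate needs it because some may show only nucleobases.
2. I will adjust each harvest to optical density 0.3 and confirm by plating. Molecules probably compete for limited silver sites, so density can change the pattern in ways normalising cannot repair.
3. I will wash the cells from 1 mL three times in water, mix with 80 µL of colloid and dry 10 µL drops on foil for 90–180 minutes.
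4. I will measure the dried ring with a spot around 60 µm wide, or average many positions.
5. I will compare whole patterns with standards on our colloid, expecting guanine, adenine and uracil near 663, 735 and 799 cm⁻¹, and pyocyanin near 1350, 1560 and 1600 cm⁻¹.
6. I will run blank colloid, sterile medium, the filtered final wash and supernatant from an undried cell–colloid mixture. Bands found only with dried cells would support release over carry-over.
7. I will record triplicates on three days and choose one reproducible harvest time. Six hours is a sensible first candidate.

Only then will I cluster, noting whether pigment drives any split. The evidence for this behaviour comes from one laboratory, and the pigment's intracellular origin is inferred, so my own time course has to settle the timing.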